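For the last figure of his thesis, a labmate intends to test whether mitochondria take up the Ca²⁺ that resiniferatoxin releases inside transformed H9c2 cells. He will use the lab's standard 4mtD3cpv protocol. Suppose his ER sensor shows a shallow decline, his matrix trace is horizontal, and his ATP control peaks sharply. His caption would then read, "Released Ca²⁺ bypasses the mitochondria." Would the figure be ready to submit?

The caption would outrun the evidence. An ATP peak shows that 4mtD3cpv sees large transients, yet in this line it can remain flat through a slow leak that increases mito-R-GECO1 fluorescence. Sensitivity is the probable reason, although R-GECO1's response to pH could play a part. He should repeat the treatment on sister coverslips carrying mito-R-GECO1, track drift with an equally long vehicle recording, and check matrix pH. A rise that neither drift nor pH explains would overturn his claim, so he should hold the figure until those recordings are done.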